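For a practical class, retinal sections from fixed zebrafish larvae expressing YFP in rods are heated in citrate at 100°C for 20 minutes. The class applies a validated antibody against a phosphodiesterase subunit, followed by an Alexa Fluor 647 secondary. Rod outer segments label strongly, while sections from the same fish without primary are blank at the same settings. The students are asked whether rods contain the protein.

**When can a reporter imitate antibody staining?** It can do so when it shares the dye's channel. YFP may persist after boiling and bleaching, making rods look positive with a 488 dye.

**Does that apply to these slides?** It does not, because Alexa Fluor 647 is read in far-red, well away from YFP. Labs differ on whether YFP persists, so anyone wanting to reuse green should first inspect a treated, unstained section.

**What should the class conclude?** Rods contain the protein. The signal is spectrally separate and depends on the primary, so no restaining is needed.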